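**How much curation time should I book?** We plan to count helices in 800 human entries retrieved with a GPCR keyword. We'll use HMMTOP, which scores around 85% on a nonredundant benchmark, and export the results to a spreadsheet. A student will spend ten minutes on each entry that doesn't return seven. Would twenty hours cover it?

**Best answer**

Your twenty hours assumes 120 exceptions, so the schedule rests on a rate taken from a different population. Such forecasts lean toward wherever they came from. Electrophysiologists meet this when they use adult rats to predict the depth at which slow brain waves reverse in pups: the prediction is adult-like, and much too shallow.

Your benchmark had near-duplicates removed, whereas your download is full of similar sequences, which probably trip a predictor in the same way. HMMTOP can return seven for fewer than half of such entries, which would mean around seventy hours or more. It can also exceed 90%. Labs' results are mixed, and nobody knows why it trails TMHMM on some GPCR collections and leads on others.

You therefore can't budget from the general score, and switching to a profile-based tool is no guarantee. First consult curated annotations to see how many entries should have seven, because keywords admit nonmembers. Strip signal peptides, then pilot HMMTOP, TMHMM and another algorithm on well-characterized receptors from every large subfamily. Use curated counts or an evidence-constrained consensus for the full list, count the exceptions and split votes that remain, and book ten minutes for each.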